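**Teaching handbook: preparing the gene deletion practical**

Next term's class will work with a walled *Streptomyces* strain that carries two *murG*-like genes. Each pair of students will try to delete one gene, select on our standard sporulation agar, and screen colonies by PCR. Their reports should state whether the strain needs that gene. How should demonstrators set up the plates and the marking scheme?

Have every pair select on both standard agar and high-sucrose L-phase medium (LPMA). In walled *Kitasatospora viridifaciens*, *murG* deletions are recovered on LPMA but not on routine maltose-yeast extract agar, where they nevertheless sporulate normally afterwards. Its backup gene, *mglA*, is readily deleted on the routine agar. My own guess is that high osmolarity turns that backup on.

1. Pour complete LPMA, including horse serum, as I would not count on sucrose alone.
2. Divide each transformation between the media, so that both receive the same cells. Our strain need not follow the *Kitasatospora* pattern.
3. Delete a known dispensable gene alongside, to expose faulty technique.
4. Record PCR-confirmed deletions per colony screened on each medium, since drug resistance does not prove gene loss.
5. Keep LPMA isolates there until sensitive PCR finds no intact copy, as any stage might need that medium. Then compare them with the parent after a week on standard agar.

Give no credit for "essential" based on standard plates alone, and order both media for every bench.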